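How often is my careful option the one that spoils the measurement? I've been reading about drug assays in rat eyes. People dissect them fresh to avoid losing drug in fixative, but drug-laden pigment then clings to the retina and inflates its reading. A short formalin soak separates the layers better and, in pigmented eyes, loses little, for reasons not established. What I take from this is that a signal can outlive a feared treatment, while the evasion introduces bias.

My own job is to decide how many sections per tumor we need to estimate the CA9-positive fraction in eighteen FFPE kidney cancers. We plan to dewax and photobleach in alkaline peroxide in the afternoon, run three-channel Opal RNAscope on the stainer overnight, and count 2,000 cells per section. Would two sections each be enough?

Before choosing a number, I notice that we also evade an exposure, by keeping the probes away from the bleach. The afternoon bleach is our fresh dissection, and the amplification trees are our unexpectedly persistent drug. The eyes can't tell me the direction of error, though. That comes from qualitative experience with RNAscope, where early bleaching reduces staining, probably by degrading the target. Positive fractions would run low, and extra sections would only repeat the bias.

I'll schedule a pause after hybridization and AMP1–3, ahead of all HRP and fluorophore steps. The slides will get 30 minutes on the lightbox in fresh 4.5% peroxide and 24 mM NaOH in PBS, then thorough water and buffer rinses. I'll reserve four adjacent sections for positive and negative controls, each with and without bleach. If counts hold, I'll set replication from the variation between sections stained in this order.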